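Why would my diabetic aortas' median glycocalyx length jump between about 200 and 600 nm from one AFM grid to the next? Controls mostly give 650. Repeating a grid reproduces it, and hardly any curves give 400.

Most likely the diabetic glycocalyx is patchy, with nearly intact areas around 600 nm and bare areas reading around 200 nm. That 200 is probably not a real length, because bare cells often stiffen with depth, which a brush model reads as a short brush on a stiff cell. The median of two populations jumps to whichever holds the majority, so even a shift from 45% to 55% bare can flip it. Reproducible grids argue against noise or probe damage.

You can check this with the data you have:

- Plot each grid as a length map beside its height map. Contiguous patches, especially ones following cell outlines, support real local loss.
- Plot log length against log modulus near maximum load, and compare raw curves. Expect a long, soft cluster and a short, stiff one. Matrix exposed during dissection is also stiff, so check with CD31 and nuclear staining next time.
- Refit a few dozen curves with different fitting windows. If similar curves give different lengths or switch populations, the fit is jumping between two solutions and needs a better contact estimate.

If the patches hold up, classify the curves with a two-component Gaussian mixture on those log values. For every animal, controls included, report the covered fraction and take length only from covered sites. Bare here means no mechanically detectable brush, and partial hyaluronidase digestion should move curves into that cluster. Next time, take more, smaller grids, perhaps fifteen to twenty per aorta, because neighbouring points largely repeat each other. Match the anatomical region and avoid branch openings, where disturbed flow can thin the coat even in healthy vessels.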